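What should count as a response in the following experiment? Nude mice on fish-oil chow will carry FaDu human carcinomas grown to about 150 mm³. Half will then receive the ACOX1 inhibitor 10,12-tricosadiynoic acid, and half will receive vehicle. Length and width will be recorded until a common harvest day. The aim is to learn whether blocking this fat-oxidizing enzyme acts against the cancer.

Begin with what calipers enclose:

Bulk = living cancer + dead tissue + stroma + fluid.

A sum cannot reveal one of its terms. If dead tissue and fluid replace living cancer, bulk holds steady. That is only a candidate explanation, as is caliper noise, but the mismatch itself is known: in established FaDu tumors on fish oil, this inhibitor lowers non-necrotic cancer cell counts in sections with no detectable size change.

We therefore need to observe the first term separately. That requires seeing inside, so fix in 4% paraformaldehyde and cut 5 µm paraffin sections. It requires distinguishing carcinoma from stroma, so stain for pan-keratin, an epithelial marker, with Hoechst for nuclei. Dead tissue can retain keratin, so exclude necrotic regions. Tumors are patchy, so scan entire sections at 20× and count in QuPath, blind to group. Tears remove countable tissue, so record them and recut if they track the difference.

The result describes the sampled slices. Compare it between drug and vehicle, and present it together with size.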